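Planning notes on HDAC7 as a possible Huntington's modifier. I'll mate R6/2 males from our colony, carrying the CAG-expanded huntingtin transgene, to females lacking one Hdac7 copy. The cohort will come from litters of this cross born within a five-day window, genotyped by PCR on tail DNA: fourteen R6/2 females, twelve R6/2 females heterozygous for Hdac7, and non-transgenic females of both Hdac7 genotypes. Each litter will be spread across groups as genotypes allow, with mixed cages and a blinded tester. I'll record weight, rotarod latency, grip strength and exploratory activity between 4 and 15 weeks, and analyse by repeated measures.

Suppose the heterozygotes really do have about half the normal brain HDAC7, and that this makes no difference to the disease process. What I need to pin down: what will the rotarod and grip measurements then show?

The R6/2 transgene and its CAG repeat come from the father, while the Hdac7 null allele comes from the mother, so the two are inherited independently. Repeat length does shift between generations and affects severity. Could it separate my two transgenic groups? That would need one group to receive substantially different repeats, but both draw on the same sires and litters, born within five days. With twelve to fourteen mice each, the variation should add a little scatter without favouring either group.

The two R6/2 groups should therefore decline together. Rotarod latency will be near normal at 4 weeks, fall below non-transgenic values by roughly 6 to 8 weeks, and be severely reduced by 12 to 15 weeks. Grip strength will also fall behind, usually clearly by about 10 to 12 weeks. Both non-transgenic groups should keep performing well and resemble each other.

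The analysis should show a strong transgene effect that grows with age, with no Hdac7 effect or Hdac7-by-transgene interaction on either measure.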